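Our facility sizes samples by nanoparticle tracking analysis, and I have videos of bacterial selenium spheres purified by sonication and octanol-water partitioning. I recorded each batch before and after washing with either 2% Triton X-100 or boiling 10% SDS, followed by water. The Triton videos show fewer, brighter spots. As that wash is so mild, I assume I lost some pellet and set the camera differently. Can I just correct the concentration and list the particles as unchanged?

Check for aggregation first, because clusters also give fewer, brighter spots. Although Triton extracts less of the lipid-rich cap, it can aggregate these spheres more than boiling SDS does. SDS is no size standard either, as unexplained outcomes span stable diameters and stepwise enlargement.

Rerun untreated and both treated samples with matched camera settings and selenium concentrations. Compare full size distributions and examine several fields by electron microscopy. In separate assays, measure lipid, protein and carbohydrate on pelleted particles per dry mass. Other groups' findings vary, so let these checks decide whether yours changed.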